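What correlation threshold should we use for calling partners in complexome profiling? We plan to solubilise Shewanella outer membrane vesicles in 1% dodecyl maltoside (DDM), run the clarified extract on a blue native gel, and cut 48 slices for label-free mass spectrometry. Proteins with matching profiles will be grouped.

Your scoring relies on sharp peaks from a sample that still contains its dissolved matrix. Clarification leaves such material behind in solution, where it can broaden a separation, and statistics cannot restore distinctions that the separation never made.

Here the matrix is membrane lipid, the suspected cause of smearing in Bacteroidetes vesicle extracts. If Shewanella behaves similarly, true partners could lose their shared peaks while unrelated streaks correlate.

Before paying for mass spectrometry, test whether washing uncovers discrete complexes. Dilute cold, dye-free extract tenfold in native sample buffer with 0.5% DDM, then restore its volume on a 100 kDa regenerated cellulose ultrafilter. Rewash some with 0.1% DDM. Compare both with untreated extract at equal protein loads, using a denaturing second dimension. Take the mildest treatment that yields compact, aligned spots, and calibrate your threshold on known complexes in samples prepared that way.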